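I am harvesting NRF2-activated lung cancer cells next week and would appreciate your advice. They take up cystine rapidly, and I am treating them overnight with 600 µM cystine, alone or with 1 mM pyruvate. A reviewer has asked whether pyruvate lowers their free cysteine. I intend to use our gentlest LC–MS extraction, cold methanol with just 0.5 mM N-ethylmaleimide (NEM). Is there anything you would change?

Omit NEM and use 1DC and 3GC, the permanent conjugates of cysteine with cellular triose phosphates, as your readout. Even your gentle recipe captures cysteine that pyruvate had reversibly bound, potentially erasing the whole effect.

Scrape into unmodified 80% methanol, scale extracts to cell volume and run HILIC–MS. Give the reviewer each conjugate's ratio to its labelled standard, relative to cystine alone. A decrease points to less free cysteine if triose phosphates and conjugate export are unaffected. This proxy is only lightly validated, so include erastin-treated wells, where both conjugates should fall.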